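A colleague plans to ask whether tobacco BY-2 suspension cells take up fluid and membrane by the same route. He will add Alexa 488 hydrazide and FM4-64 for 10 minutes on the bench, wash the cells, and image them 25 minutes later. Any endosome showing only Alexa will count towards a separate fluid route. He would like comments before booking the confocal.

Those counts alone cannot establish a second route. In Chara internodes, such a pulse leaves over 40% of Alexa-positive endosomes without visible FM4-64, yet a different loading schedule double-labels over 90%. Start with that schedule: give 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice, then chase for about 40 minutes at room temperature.

Tobacco may not gain as much. Because your claim rests on single-labelled endosomes, include 10 and 45 minute warm loads with matching wash, chase and imaging, and count both single-labelled classes per cell before proposing any route.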